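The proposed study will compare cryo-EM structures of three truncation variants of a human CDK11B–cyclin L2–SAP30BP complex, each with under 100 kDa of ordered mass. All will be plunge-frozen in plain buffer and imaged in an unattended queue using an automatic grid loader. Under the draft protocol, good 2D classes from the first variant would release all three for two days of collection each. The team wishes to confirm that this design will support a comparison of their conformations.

The release criterion will be changed. Truncated CDK11B–cyclin L2–SAP30BP can show extreme preferred orientation, which good classes do not exclude, and each truncation may behave differently. Smearing from missing views could then be mistaken for conformational change. Every variant will undergo live 3D refinement on at least 500 movies. Biased variants will be refrozen with and without 200 µM of the complex's published 21-residue "cryo-peptide", whose contribution remains unproven. Detergent, support films and tilting are equally acceptable. Each variant will enter the queue only after showing adequate angular coverage.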